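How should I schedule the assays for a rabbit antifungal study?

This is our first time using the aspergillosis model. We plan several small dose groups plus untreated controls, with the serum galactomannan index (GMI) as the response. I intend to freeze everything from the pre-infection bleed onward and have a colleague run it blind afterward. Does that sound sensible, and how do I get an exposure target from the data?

Change one thing above all: get your baseline results before you randomize or infect. Rabbits can have a strongly positive GMI without infection and remain that way. Leave them in and your drug looks weaker than it is. Remove them afterward and your small groups shrink. Subtracting the starting value won't dependably help, since an assay near its ceiling hides changes.

1. Line up spares. Expect to screen N/(1 − p) to enroll N, where p is the fraction rejected. Assuming a third, filling 18 places takes 27 on average, or 32 for about 90% assurance. Evidence for that rate is slim, and screening hasn't been formally evaluated. Your colony may be fine, so estimate p from an initial batch.
2. Assay while the animals acclimatize, before placing catheters. Set eligibility in advance, beginning with the clinical threshold of 0.5 and verifying it in your uninfected rabbits. Rebleed positives and replace any that stay positive.
3. Test again in the 24 hours before inoculation, and hold randomization for the answer. If anything is positive, check feed, bedding, fluids, and antibiotics as possible sources.
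4. Collect serum before dosing starts, every day or two thereafter, and at euthanasia. Your colleague can batch these blind. Never exclude for positivity that begins after inoculation.
5. If you have already dosed a baseline-positive rabbit, discard only its GMI data and retain its drug concentrations. Decide without knowing treatment, and list exclusions per group.

For the target, estimate individual exposure, final GMI, and area under the GMI curve with a linked pharmacokinetic-pharmacodynamic model. Fit each response to E = E0 − Emax × X^H/(X50^H + X^H), where E0 is the untreated response, Emax the greatest reduction, X exposure, X50 the half-maximal exposure, and H the slope. Pick the exposure measure by dose fractionation, and benchmark against what a licensed antifungal achieves at human exposures.

Make sure controls climb from low values, look at baseline and lung findings before calling a flat, high curve a failure, and show the fit with excluded animals added back.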